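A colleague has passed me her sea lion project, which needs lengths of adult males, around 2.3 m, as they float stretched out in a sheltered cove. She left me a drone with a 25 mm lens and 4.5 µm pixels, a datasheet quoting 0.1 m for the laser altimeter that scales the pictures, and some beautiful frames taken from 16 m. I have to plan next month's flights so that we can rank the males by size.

Ranking needs small scatter in each length, and beautiful frames don't guarantee it. Every measurement is proportional to the logged altitude. Once the aircraft is tilting over water, that altitude could be uncertain by 0.3–0.4 m, so her pictures may carry about 5 cm of length error that careful clicking cannot remove. For a straight animal, pixels and pose should matter much less.

The best compromise is H = √(Lfs/(kp)). I'll use animal length L = 2.3 m, focal length f = 0.025 m, height error s = 0.35 m, marking error k = 2 pixels and pitch p = 0.0000045 m. That puts me at 47 m, against 25 m if I believed the datasheet. Permit allowing, I can hope to cut the scatter to about half that at 16 m without much shifting the average.

I'm borrowing s from sparse dolphin evidence, though. After calibrating the lens, I'll make independent hovers over a measured plank at several altitudes, correct for tilt and log spikes, and see where the errors are tightest. I'll also check that I can still find nose and tail, and leave out curled animals.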